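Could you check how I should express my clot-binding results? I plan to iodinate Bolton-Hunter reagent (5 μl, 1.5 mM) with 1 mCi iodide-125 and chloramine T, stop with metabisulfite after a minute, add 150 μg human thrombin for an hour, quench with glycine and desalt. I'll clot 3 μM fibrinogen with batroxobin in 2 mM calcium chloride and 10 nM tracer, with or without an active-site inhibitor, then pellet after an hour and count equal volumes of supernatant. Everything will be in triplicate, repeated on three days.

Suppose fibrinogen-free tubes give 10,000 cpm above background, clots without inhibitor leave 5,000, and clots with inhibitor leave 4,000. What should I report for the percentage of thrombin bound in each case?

Report 50% bound without inhibitor and 60% with it. Each is the fraction lost from the supernatant relative to the fibrinogen-free tubes: 100 × (1 − 5,000/10,000) and 100 × (1 − 4,000/10,000), with background subtracted throughout.

Could labelling have left much of the tracer unable to bind? Bolton-Hunter reagent does acylate lysines, and thrombin uses some of those to bind fibrin. But you have 7.5 nmol of reagent for about 4 nmol of thrombin, so that's fewer than two modifications per molecule on average, spread over many lysines, even before hydrolysis takes its share. The chloramine T is also quenched before the protein goes in. And about half bound is roughly what I'd expect from 3 μM fibrin and thrombin's mostly micromolar affinity for it. Both conditions use the same tracer, too, so a small inactive fraction wouldn't create the difference.

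I'd calculate each day's percentages against that day's fibrinogen-free tubes, then give the mean and SD across the three days. The inhibitor raises binding by 10 percentage points.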